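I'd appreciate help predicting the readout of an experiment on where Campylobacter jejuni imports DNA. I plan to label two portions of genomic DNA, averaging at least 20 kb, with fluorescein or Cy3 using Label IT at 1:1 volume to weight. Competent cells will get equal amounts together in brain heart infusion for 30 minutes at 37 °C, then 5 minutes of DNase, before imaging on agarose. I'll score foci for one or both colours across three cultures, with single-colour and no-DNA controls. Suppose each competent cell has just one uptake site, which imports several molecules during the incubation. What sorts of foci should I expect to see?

Your outcome depends mainly on how many molecules each site collects. With equal, independent uptake, the chance of getting both colours is 50% for two molecules, 75% for three and 94% for five.

The dyes could bias that, since they differ in size and charge. However, even a twofold preference would leave about 67% of three-molecule foci and 86% of five-molecule foci mixed. Making mixed foci a minority at five molecules would take roughly a sevenfold preference, which is unlikely and would be obvious in your single-colour controls.

Detection could also hide a colour, particularly fluorescein, which bleaches faster and dims in acid. But at roughly one dye per 20 to 100 base pairs, a 20 kb molecule carries 200 to 1,000 dyes, so one should be visible. Use a neutral or slightly alkaline pad and image fluorescein first.

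Assuming the DNA is from C. jejuni, with the methylation needed for uptake, expect typically one DNase-resistant focus per competent cell, usually containing both colours in varying proportions. A minority will be fluorescein-only or Cy3-only by chance, especially the dimmer ones, and non-competent cells will be blank. Separate green and red foci within one cell should be rare.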